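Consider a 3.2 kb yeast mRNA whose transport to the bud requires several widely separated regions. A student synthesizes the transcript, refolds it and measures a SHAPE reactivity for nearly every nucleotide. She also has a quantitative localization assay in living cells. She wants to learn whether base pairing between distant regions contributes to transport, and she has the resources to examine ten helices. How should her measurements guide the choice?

SHAPE reagents preferentially modify flexible nucleotides, and the signal averages over molecules. If a nucleotide is paired in a fraction f of them, its reactivity is roughly f × (paired value) + (1 − f) × (open value). For a transient or protein-dependent helix, f in the tube may be near zero. Its strands then look open, or reflect other partners.

Folding software converts reactivity into a pairing energy, m × ln(reactivity + 1) + b. With m = 2.6 and b = −0.8 kcal/mol, this becomes a penalty above about 0.36 and reaches 1 kcal/mol at a reactivity of 1. Every 1.4 kcal/mol costs roughly tenfold in statistical weight, so several reactive bases can remove a helix even from a large sample of structures. Shifting m and b by 0.1 cancels little of that cost.

It follows that she needs an additional fold without the SHAPE term. She should run both on the complete sequence, with suboptimal sampling, no distance cap and only independently verified structures forced.

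Because restraints also reveal real helices, shared, SHAPE-only and thermodynamics-only candidates all deserve tests, perhaps four, three and three. Averaging probabilities would reintroduce the penalty, so she ranks within classes. Rejecting thermodynamics-only helices for reactivity or local partners would reintroduce the same bias, as would filtering them by further probing of that sample.

Partners might also be held near each other before they pair. She can note complementary segments with few base pairs crossed between them in the SHAPE model, as an untested hint.

Finally, independent defects multiply. If mutating either strand leaves fractions x and y of wild-type localization, the compensatory double should give xy under independence. A value clearly above xy, x and y supports pairing, even with incomplete rescue. Weak effects merit retesting under competitive or limiting conditions.

This reasoning supplies no success rate, and experimental support is sparse, so her mutants must decide. Both folds can also miss real pairings, including pseudoknots.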